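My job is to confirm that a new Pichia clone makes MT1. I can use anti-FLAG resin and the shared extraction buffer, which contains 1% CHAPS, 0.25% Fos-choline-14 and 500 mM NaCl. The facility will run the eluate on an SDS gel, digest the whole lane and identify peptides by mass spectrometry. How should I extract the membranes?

Detergent in the spectrometer would worry most people, but the gel and its washes remove it.

I do notice a blend dominated by its milder member, which can leave proteins clustered. With this much CHAPS, MT1 forms oligomers or aggregates, probably through incomplete dissolution. Anyone needing active monomers would use only 0.1% CHAPS, with at least as much Fos-choline-14.

For clustering to mislead me, though, my answer would have to depend on particle size. A receptor yields the same peptide sequences whether it was extracted alone or with neighbours, and digesting the entire lane includes any slow-running species. I'll extract with the shared buffer as it stands, capture on anti-FLAG resin, and submit the eluate.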